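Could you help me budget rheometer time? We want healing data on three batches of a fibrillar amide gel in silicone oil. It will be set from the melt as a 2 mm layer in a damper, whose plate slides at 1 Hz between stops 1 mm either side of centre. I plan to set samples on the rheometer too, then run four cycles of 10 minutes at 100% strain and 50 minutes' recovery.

The booking depends on whether one moderate amplitude represents the job. These gels can flow and heal at 100%, probably through surviving fibres reconnecting, yet recover poorly from several hundred percent. For that to mislead you, though, the gel must meet larger strains in use than in testing.

Yours is cast in place, and 1 mm of travel across 2 mm limits it to 50% strain. Your test already covers that, so keep it. Allow four hours of cycling per batch, making twelve in all, plus time for each sample to set and reach a stable baseline.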